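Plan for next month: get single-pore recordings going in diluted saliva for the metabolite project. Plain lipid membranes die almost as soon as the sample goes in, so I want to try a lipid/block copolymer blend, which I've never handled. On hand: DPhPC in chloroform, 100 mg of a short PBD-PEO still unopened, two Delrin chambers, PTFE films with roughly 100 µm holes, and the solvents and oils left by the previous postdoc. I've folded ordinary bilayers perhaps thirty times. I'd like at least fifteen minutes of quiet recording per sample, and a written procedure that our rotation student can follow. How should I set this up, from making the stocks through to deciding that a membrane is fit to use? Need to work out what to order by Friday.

I'd fold 1:1 DPhPC/polymer by mass on your existing films. By Friday, order fresh pentane, hexadecane and chloroform, since inherited bottles can cause leaks. Add glass syringes, PTFE-lined vials, low-binding 0.22 µm filters and spare films, plus your pore and Ag/AgCl electrodes if needed. Check that the polymer is around 1 to 2 kDa, as longer chains hinder insertion.

1. Warm the polymer before opening and dissolve it at 10 mg/mL in chloroform. Store aliquots under argon or nitrogen at −20 °C, away from light.
2. Combine 2.5 mg each of polymer and lipid, dry under nitrogen and then vacuum for an hour, and redissolve in 0.5 mL pentane. Check that it's clear, and remake weekly.
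3. Rinse the chamber with water and ethanol, then dry it fully. Replace any film that may carry silicone oil.
4. Apply 1 to 2 µL of 1% hexadecane in pentane to each side of the aperture and dry for ten minutes. Increase toward 5% if folding fails. Don't substitute a hexadecane/silicone oil mix, which seals plain DPhPC but can make this blend leak. Hexadecane alone suits both, so use it for lipid controls too.
5. Add filtered 1 M KCl, 10 mM HEPES, pH 7.5, to below the hole. Spread 5 to 10 µL of blend per side, wait ten minutes, and raise the levels slowly.
6. Accept membranes with roughly 30 to 60 pF above background, under 5 pA at ±100 mV, and no bursts for fifteen minutes.
7. Add dilute pore, wait for one insertion, flush out the excess and record a blank.
8. Spin saliva at 10,000 g for ten minutes, filter it, and add it at 1:50, working toward 1:10 at matched salt. Require fifteen quiet minutes.

If membranes still die, use a 3 kDa spin filter, which removes mucins and enzymes but also protein-bound metabolites, or try 50 µm holes. If pores won't insert, drop to 25% polymer.

Reserve one chamber for saliva-free controls, and have the student fold plain DPhPC first. Confirm ethics and biosafety approval now, as that can take longer than the order.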